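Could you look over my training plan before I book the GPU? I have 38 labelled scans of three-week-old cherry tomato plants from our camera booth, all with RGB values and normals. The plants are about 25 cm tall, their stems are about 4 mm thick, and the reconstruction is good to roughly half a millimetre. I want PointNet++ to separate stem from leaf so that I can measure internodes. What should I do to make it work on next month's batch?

Try jittering training points by centimetres, because half a millimetre may change nothing. Shape-destroying noise can add around 15 points of stem F1, probably by preventing memorisation of positions.

Rescale to unit height and compute normals. On each load, add independent, unclipped Gaussian noise to training coordinates only, preserving colours, normals and labels. Sweep standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, going further if scores keep improving. Pick from the plateau in validation stem F1 across seeds, however wrecked the clouds appear. Evidence is slim, so confirm on untouched plants.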